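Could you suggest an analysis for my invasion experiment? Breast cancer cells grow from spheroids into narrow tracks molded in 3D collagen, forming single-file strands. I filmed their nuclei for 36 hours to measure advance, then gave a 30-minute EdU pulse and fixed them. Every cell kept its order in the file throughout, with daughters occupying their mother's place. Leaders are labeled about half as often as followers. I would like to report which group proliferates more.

Go ahead with the ordinary EdU comparison, and report that followers are more proliferative by this measure. Calculate the positive fraction for leaders and followers in each gel, then summarize the paired differences across independent experiments with a confidence interval.

EdU can misplace divisions when cells trade positions according to cycle phase. In some 3D strands, cells replicate at the rear and overtake their neighbors during G2, so leaders divide more than their labeling implies. Two-color FUCCI can obscure that by grouping S with G2, and it takes G2/S ratios and G2 age profiles to expose it. Evidence for that behavior is mixed, which makes it worth checking in each system.

Your movies already provide the check. Nobody's neighbor was overtaken in 36 hours, so a cell that replicates as a follower also divides as one. You do not need extra G2 stains, a pulse series, or a drift model.

Use one labeling threshold throughout, mention the preserved order, and state the usual assumption that S phase lasts about equally long in both groups.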